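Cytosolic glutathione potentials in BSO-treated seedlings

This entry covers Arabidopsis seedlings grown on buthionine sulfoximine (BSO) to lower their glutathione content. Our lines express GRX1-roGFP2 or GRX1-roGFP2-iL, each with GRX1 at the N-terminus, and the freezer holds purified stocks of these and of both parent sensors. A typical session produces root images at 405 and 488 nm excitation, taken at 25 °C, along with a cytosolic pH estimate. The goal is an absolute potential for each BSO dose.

1. **Assign each construct its own midpoint.** Our defaults are −290 mV for GRX1-roGFP2 and −243 mV for GRX1-roGFP2-iL, against −278 and −238 mV for the free proteins. Although glutaredoxin is a catalyst, attaching it can alter the sensor's disulfide stability. Using the customary −280 mV for GRX1-roGFP2 makes results about 10 mV too oxidizing. The evidence is limited, and the iL shift is comparable to its uncertainty, so titrate when possible. Always titrate new linkers, partners or orientations.

2. **Match the sensor to the dose.** Use GRX1-roGFP2 for untreated roots and GRX1-roGFP2-iL for severe depletion, because each responds well only within about 30 mV of its midpoint.

3. **Titrate free and fused proteins together.** Shared buffers keep preparation errors from looking like a shift. Allow 2–3 hours in degassed buffer at pH 7.0. Use reduced/oxidized DTT (−323 mV) for the roGFP2 pair and dihydrolipoate/lipoate (−290 mV) for the iL pair.

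4. **Calculate the degree of oxidation.** For background-corrected 405/488 ratios, OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where k is oxidized divided by reduced intensity at 488 nm. Obtain k and both endpoints with H₂O₂ and DTT, separately in solution and in roots, because optical conditions differ.

5. **Fit the midpoint.** Use E = E°′ + 12.85 ln[OxD/(1 − OxD)], in millivolts. Expect the fusion to lie more negative, and do not discard a repeatable gap as an artifact.

6. **Convert the root data.** Apply that equation with the fusion's midpoint, then subtract 59.16 × (pH − 7), because reduction consumes protons.

7. **Cross-check extreme readings.** Precision collapses outside roughly 10–90% oxidation, so use both lines near those limits. For illustration, 90% for GRX1-roGFP2 and 20% for GRX1-roGFP2-iL both correspond to roughly −260 mV before pH correction.

8. **Record the midpoint and pH.** A midpoint error cancels between doses measured with one construct, but it affects absolute values and comparisons across constructs or papers.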